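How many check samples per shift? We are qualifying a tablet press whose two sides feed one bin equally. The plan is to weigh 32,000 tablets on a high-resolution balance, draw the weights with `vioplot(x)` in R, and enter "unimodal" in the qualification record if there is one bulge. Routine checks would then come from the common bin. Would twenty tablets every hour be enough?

Best answer: Whether you can sample from the bin depends on your shape check, which asks a blurred summary to reveal two sources. Blurring widens each source's peak, and two that are just distinct can become a single hump. If one side of your press runs heavy, you could take that offset for random scatter and build it into your control limits.

With equal groups about 2.5 within-group standard deviations (SD) apart, default `vioplot` can give one bulge even at your sample size. The likely reason is excess smoothing, and a textbook bandwidth formula won't tell you how much the function really applies. The picture cannot support that entry in the record.

Run `diptest::dip.test(x)` on the unrounded weights, and view them with `DataVisualizations::MDplot`. If they indicate two modes, investigate the two sides before setting any schedule. Otherwise enter "no evidence of multimodality". Since offsets below 2 SD give no second mode at all, weigh tablets from each side separately before settling on pooled hourly checks.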